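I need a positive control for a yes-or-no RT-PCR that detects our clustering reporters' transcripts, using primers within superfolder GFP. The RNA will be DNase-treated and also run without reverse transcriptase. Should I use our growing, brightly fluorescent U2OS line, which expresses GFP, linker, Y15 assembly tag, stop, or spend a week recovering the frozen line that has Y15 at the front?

Contaminating DNA would be most people's concern, but your digestion and no-enzyme reaction take care of it. The lines differ in where a short self-assembling segment sits, and that can decide how well a fusion clusters. For reasons not understood, Y15 assembles this GFP poorly as its last residues, although it works at the N-terminus or with an HA epitope behind it. Your growing line may well cluster weakly, and could mislead you in an assembly assay.

Your assay, however, asks only whether a transcript is present. Both lines carry the same primer sites, and bright fluorescence shows that the message is being made, whatever the protein does afterwards.

Use the cells that are already growing. Extract their RNA alongside your samples, treat it identically, and look for a band of the expected size that appears only with reverse transcriptase. The other line can stay frozen.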